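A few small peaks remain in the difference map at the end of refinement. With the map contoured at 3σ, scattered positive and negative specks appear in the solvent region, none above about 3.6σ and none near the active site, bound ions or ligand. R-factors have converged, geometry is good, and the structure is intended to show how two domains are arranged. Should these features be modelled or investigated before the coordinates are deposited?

No, you can leave them unmodelled and deposit. Scattered peaks of both signs, no higher than 3.6σ and confined to the solvent, are what noise looks like at the end of a good refinement. The map is scaled to its own r.m.s. deviation, so however good the model becomes, a few points will exceed 3σ by chance. For purely Gaussian noise, about 0.3% of the map lies beyond that level in one direction or the other. Nothing this small could affect your conclusions about how the domains are arranged.

Resist filling the positive specks with waters, since that fits noise and tends to lower R-work without helping R-free. A water earns its place when it has a roughly spherical peak, a hydrogen-bonding partner about 2.5 to 3.3 Å away, and 2mFo-DFc density at around 1σ with a sensible B-factor after refinement. The features that would justify more work are peaks above about 5σ, continuous stretches of density, or paired positive and negative peaks beside the model, and you describe none of these.

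Your next step is to run the wwPDB validation server on the final coordinates and structure factors. Check that the reported R-factors agree with yours, that the sequence matches your construct, and that the ligand and ions raise no flags. Deposit the mmCIF file from the last refinement run without hand editing, along with the matching reflections and free-R flags. The specks need no mention in the paper.

If you have a spare hour, spend it on the domain arrangement, because that is what referees will ask about. Confirm that the linker density supports the connection you have built, so that the two domains belong to the same chain rather than to symmetry mates. Then use PISA to compare the interdomain interface with the crystal contacts, which will help you judge whether packing might have influenced the orientation.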